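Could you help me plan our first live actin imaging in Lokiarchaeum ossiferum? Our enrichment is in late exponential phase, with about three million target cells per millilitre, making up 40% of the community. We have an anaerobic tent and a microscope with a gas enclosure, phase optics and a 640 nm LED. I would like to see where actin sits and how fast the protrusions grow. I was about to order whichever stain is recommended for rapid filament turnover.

Closely related actin stains label this archaeon very differently, whatever their merits in eukaryotes. Order SPY650-FastAct and check that the name has no X suffix. It marks cell bodies and active protrusions, whereas FastAct_X or SiR-actin would leave you with hardly any signal.

Your enrichment is dense enough, so split it in the tent. Give one portion stock at 1:1,000 and leave the other unstained. Seal both in bare glass chambers, since poly-L-lysine slows the cells, and allow three hours or more. Record near 22 °C under anoxic gas, using 50 ms LED exposures every 10–30 seconds.

Film the unstained portion by phase contrast, and take your reported growth rates from it. Align the frames on each cell body, make kymographs along protrusions, and divide length gained by elapsed time. Expect stained protrusions to grow about half as fast. That figure is thinly supported, so calculate your own stained-to-unstained ratio.

Finally, verify that bacteria and unstained cells are dark, and that swinholide A at 100–250 ng/ml dims a separate stained aliquot.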